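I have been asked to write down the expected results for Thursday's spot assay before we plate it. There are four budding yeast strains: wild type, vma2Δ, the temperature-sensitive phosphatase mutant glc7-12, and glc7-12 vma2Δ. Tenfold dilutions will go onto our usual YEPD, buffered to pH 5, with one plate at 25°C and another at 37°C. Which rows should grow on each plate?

Most people would start by marking both glc7-12 rows dead at 37°C, since GLC7 is essential. But I have to account for the plates. YEPD at pH 5 suppresses glc7-12, so I predict clear growth of that single mutant at both temperatures, though perhaps with smaller colonies than wild type. The double mutant is where I expect the defect: it should resemble vma2Δ at 25°C and grow very poorly at 37°C. Wild type and vma2Δ should grow on both plates. The evidence is only qualitative, so I will add unbuffered YEPD, where glc7-12 should fail at 37°C.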